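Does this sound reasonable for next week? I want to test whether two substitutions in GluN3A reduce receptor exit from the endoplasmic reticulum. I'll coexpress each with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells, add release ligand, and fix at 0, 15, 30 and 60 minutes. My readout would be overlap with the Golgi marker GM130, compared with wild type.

Use Golgi colocalization as you propose. It can miss export of GluN1/GluN2A, which reaches the HEK293 surface without detectable Golgi buildup, though that result varies by lab and needs checking locally. Your receptor is GluN1/GluN3A, which does accumulate there about half an hour after release, so overlap reports its export. For each cell, divide mean receptor intensity within the GM130 mask by that outside, and include untreated controls and independent transfections. Keep your time course, and make 30 minutes the main comparison with wild type.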